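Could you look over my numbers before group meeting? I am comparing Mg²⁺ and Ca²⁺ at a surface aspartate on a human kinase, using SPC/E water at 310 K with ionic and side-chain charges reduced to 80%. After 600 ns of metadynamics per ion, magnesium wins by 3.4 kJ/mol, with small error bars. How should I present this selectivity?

Presenting it now could credit the aspartate with a force-field error. Using 80% throughout can shortchange calcium by roughly 3 kJ/mol while leaving magnesium reasonable.

First simulate each ion with acetate, scaling both partners by 0.85 for calcium and 0.80 for magnesium in neutral boxes. Tune each factor until the standard binding free energy agrees with experiment, since 0.85 is only a lightly tested starting point. Then redo the kinase with those factors. Put acetate on the same slide, and claim selectivity only if the aspartate's preference is clearly larger.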